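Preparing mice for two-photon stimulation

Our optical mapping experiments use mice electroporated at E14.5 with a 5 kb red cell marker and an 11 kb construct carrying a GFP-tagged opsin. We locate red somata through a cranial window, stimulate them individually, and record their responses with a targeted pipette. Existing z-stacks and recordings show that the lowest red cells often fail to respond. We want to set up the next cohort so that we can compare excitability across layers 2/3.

Check for opsin before raising laser power or calling deep cells less excitable. Small, supercoiled DNA seems to travel farther into embryonic tissue, reaching older cells already leaving the ventricle. Larger DNA mainly enters cells at the ventricular surface, whose later-born daughters settle nearest the pia. The lowest red cells may therefore lack opsin, although dilution would predict its loss from the highest.

1. Match plasmid lengths by padding the marker to about 11 kb. This matters most, because it addresses unequal penetration. Reserve mismatched lengths for labeling staggered cohorts.

2. Run both preparations uncut and handle stocks cold. Relaxed DNA moves differently even at equal length, though the evidence for supercoiling is weaker than for size.

3. Make mass concentration proportional to length, keeping the total at or below about 4 µg/µL. Two 11 kb plasmids can each be used at 1.5 µg/µL. This equalizes copies but would not rescue the original pair.

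4. If you instead want two distinctly colored cohorts, combine a small Cre-switchable two-color reporter at about 2 µg/µL with a larger Cre plasmid at 15–25 ng/µL. Switched cells will tend to lie higher. Titrate each stock between hemispheres toward equal counts, since around 150 ng/µL can erase the unswitched color and dim the other.

5. Measure each soma's distance from the pia, and compare red-only with double-labeled cells within each mouse. Use animals as replicates, because field strength and embryo age shift absolute depths. Confirm labels in sections, since imaging through a window loses signal with depth.

6. Confirm that a size-matched fluorescent pair shows no offset, and swap fluorophores, because dim deep cells can be scored as negative.

7. Pilot each new pair. Mismatches can give overlapping bands a few tens of micrometers apart at P7, but the evidence is limited and no formula converts kilobases into distance.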